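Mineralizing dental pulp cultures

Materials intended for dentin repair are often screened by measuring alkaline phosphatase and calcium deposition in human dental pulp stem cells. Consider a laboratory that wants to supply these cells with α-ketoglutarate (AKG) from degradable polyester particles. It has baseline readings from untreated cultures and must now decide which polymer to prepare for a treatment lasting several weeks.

Select the diol by how well the cells tolerate it, since each AKG released brings one diol with it. Hydrophobic 1,10-decanediol promises prolonged delivery, yet its particles can inhibit osteoblast differentiation and heighten macrophage inflammation. Particles based on 1,8-octanediol favor differentiation instead. Begin by heating octanediol and AKG, 1:1, for 36 hours at 120 °C under vacuum. This ranking may differ in pulp cells, so test both free diol and finished particles. Accept a formulation only when both readouts surpass untreated cells, diol alone and PLGA particles of matching size.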